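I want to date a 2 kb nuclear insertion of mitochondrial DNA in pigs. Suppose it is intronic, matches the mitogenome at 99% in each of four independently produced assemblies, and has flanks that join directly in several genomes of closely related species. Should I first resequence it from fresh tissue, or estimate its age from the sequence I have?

A near-perfect match to something much more abundant in the sample invites caution, because assembly can apparently substitute the abundant sequence for the rare one. That is probably how an old pig insertion can rise from about 90% to 98% identity and look fivefold too young.

Such an error, though, shows up as one copy standing above its counterparts in other assemblies. Your four agree in identity, and the empty site in close relatives separately supports a recent origin.

Use the sequence you have. Exclude any control region, estimate the age against the clade's reconstructed ancestral mitogenome, and report a range.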